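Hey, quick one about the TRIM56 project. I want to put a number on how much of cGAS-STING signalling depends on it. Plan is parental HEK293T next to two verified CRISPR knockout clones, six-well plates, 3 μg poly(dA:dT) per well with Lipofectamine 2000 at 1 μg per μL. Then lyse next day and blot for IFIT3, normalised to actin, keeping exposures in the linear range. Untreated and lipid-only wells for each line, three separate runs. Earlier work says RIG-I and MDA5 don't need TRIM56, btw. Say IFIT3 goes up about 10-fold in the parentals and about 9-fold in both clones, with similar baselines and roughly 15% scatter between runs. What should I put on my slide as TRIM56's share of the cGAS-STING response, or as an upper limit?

Nine versus ten is within your scatter, but which pathway is making that IFIT3? HEK293T cells have essentially no functional cGAS-STING signalling. They respond to poly(dA:dT) because RNA polymerase III transcribes it into RNA that activates RIG-I. Since RIG-I doesn't need TRIM56, you would get this result even if cGAS-STING depended on TRIM56 completely. To measure that dependence, make the knockouts in THP-1 cells and use herring testis DNA, with a STING knockout as a control.

So give neither a share nor an upper limit. The slide can say, "TRIM56 loss has little or no effect on poly(dA:dT)-induced IFIT3 in HEK293T, consistent with RIG-I signalling. cGAS-STING was not tested."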